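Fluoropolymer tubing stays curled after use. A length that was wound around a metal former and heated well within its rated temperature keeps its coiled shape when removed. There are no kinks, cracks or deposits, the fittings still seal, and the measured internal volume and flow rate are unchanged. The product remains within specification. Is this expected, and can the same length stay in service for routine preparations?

Yes, this is expected, and the same length can stay in service. Fluoropolymers such as PTFE, PFA and FEP relax when held in a bend, and heating speeds this up, so the tubing takes the shape of the former and keeps it on cooling. This happens well below the rated temperature and does not indicate degradation. With sound seals and unchanged volume and flow, your existing residence times still apply.

The easiest approach is to leave it coiled and reuse it on the same former, or one of similar diameter. Avoid pulling it straight when cold or winding it against the curl, since either can kink it. Support the ends so that they enter the fittings without sideways strain. If you need a straight run, a separate piece joined with a union is simpler than straightening the coil.

Only the usual checks are needed. Look over the connections when cold and pump solvent through before heating, because fittings can loosen over repeated heating cycles. Keep within the pressure rating for your working temperature, which is lower than the room temperature figure. Replace the length if it eventually develops kinks, bulges, whitened patches or deposits that will not wash out.

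The set is useful, as it makes the coil easier to remount. Tag it with its measured volume and carry on using it.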